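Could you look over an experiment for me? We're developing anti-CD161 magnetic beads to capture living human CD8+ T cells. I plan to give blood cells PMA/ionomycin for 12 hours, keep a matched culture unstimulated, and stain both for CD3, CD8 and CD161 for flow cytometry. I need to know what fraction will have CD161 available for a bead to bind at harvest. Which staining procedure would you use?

Add anti-CD161 to the intact cells at harvest, before any fixation, just as you normally would.

Expect a smaller positive fraction in the stimulated culture, because 12 hours of PMA/ionomycin lowers surface CD161 staining on these cells. That causes trouble when someone uses the final stain to infer which cells expressed CD161 at the outset, typically in a cytokine assay. Your beads, however, can only reach what is on the outside at harvest. Any decrease belongs in your answer, whatever causes it. Staining permeabilized cells could count protein that no bead can touch.

Stain both cultures with the same antibody cocktail and a viability dye. Gate on live, single CD3+ CD8+ cells, set the CD161 boundary with a fluorescence-minus-one control, and make sure a normally negative population is unstained. Use the clone that is on your beads if you can, so that you are examining the same epitope.

Go ahead with the ordinary surface stain, and report each donor's stimulated and unstimulated surface CD161+ percentages side by side.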